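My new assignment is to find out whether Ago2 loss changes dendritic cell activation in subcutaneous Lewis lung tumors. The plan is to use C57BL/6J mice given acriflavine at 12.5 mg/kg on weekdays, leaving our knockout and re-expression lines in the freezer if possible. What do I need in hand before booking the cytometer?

The usual first move is to match growth curves and run knockout and rescue controls. Acriflavine passes those here, yet it lowers leukocytes where deletion raises them, and only deletion needs adaptive immunity. Since labs' results disagree, I'll check ours. I'll count CD45+ cells per milligram in vehicle, drug and knockout tumors together, near dosing day five and day 17 after implantation. I'll also test both growth benefits in normal and Rag2-deficient hosts. Unless the direction of infiltration and the immune dependence both match, I'll study dendritic cells in the knockout.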